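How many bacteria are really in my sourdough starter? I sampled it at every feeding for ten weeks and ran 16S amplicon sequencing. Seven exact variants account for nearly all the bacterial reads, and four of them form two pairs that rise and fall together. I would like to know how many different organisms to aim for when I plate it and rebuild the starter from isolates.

Most people would first plot each pair's ratio, calling it one organism if it is flat with random scatter and two if it drifts. That can mislead you either way. Two species on the same feeding schedule can stay in step, while two gene copies can drift if the starter holds strains carrying them in different proportions.

Treat your pairs as candidates and let genomes decide. Classify all four sequences against a curated reference. Download whole genomes for those taxa and their close relatives, preferably complete ones, and BLAST each variant against them. A database with one 16S entry per species will hide the copies you need to see.

If a tightly tracking pair matches exactly at separate positions in one genome, aim for one organism. If each member matches a different taxon, and misses the other's genomes by well over the roughly 1% usual among copies, aim for two. Similar sequences that never appear together remain undecided, so allow for either number. Sequencing your purified isolates will then show which variants share cells in your own starter.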